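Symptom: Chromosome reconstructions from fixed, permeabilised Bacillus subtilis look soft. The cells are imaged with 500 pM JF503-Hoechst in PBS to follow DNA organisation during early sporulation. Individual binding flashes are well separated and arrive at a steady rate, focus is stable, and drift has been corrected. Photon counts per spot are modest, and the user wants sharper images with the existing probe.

Replace PBS with fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 last. Although the probe needs no switching buffer, this mixture brightens it while leaving binding times similar, so do not omit MEA for fear of induced blinking. Localisation error may fall by about a third. The evidence covers whole recipes in fixed E. coli only. Check your own cells in both buffers at identical settings, washing three times between them, and compare photons per frame, unmerged nearest-neighbour precision and event durations.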